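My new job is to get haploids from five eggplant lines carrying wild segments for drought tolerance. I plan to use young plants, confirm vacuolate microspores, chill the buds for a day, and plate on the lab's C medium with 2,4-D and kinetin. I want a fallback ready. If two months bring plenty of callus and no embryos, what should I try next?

My instinct is to double the plating. But every attempt would then share a recipe that was never chosen for these lines. Repetition helps when success is rare, and does little when the conditions themselves lie outside a candidate's range.

I am reminded of fungal glutathione transferases. Adding their usual partner, glutathione, speeds some in an ester assay and makes others undetectable, probably by competing with the ester. The apparent duds work once it is left out.

My lines could be apparent duds too, and I might abandon valuable segments over an unsuitable medium. The analogy cannot tell me what to change, however.

What is known in eggplant, though only from one family, is that genotypes giving just callus on C medium can give direct embryos on an auxin-free alternative. Several ingredients differ and the cause is unknown, so I will copy the whole recipe: 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. I will plate three replicates of 15 fresh anthers per line, give them eight dark days at 35 °C, move them to 25 °C in diffuse light, subculture them every 15 days on R regeneration medium with 0.1 mg/L kinetin, and look for embryos over the first month.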